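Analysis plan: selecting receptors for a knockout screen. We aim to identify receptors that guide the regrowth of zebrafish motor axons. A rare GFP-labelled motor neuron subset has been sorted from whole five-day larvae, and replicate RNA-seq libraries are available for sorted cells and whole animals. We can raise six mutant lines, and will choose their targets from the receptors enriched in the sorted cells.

No mutant will be made until its gene has been seen in the labelled neurons. Choosing by enrichment alone could commit months to a pancreatic gene, because digestive cells can pass fluorescence gating and visual inspection in every replicate.

For transcripts confined to one cell type, we expect enrichment near (s·x + b)/(r·x + b), where s and r are its fractions of sorted and reference RNA, x is expression in that type, and b is the pseudocount. Plentiful contaminant transcripts approach s/r, while scarce neuronal receptors may stay close to one.

1. We will estimate the autofluorescent fraction as the positive-event rate of non-transgenic siblings divided by that of transgenics under identical gating. An appreciable fraction will prompt a tighter gate.
2. We will examine the viscera for reporter signal and measure trypsin, elastase and chymotrypsinogen in a pilot sort by qPCR. Enrichment will prompt a new sort with viscera removed or a second label. The benefit of these two steps is not established, so we will remeasure the enzymes afterwards.
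3. We will annotate the complete ranking by tissue before filtering for receptors. This order is essential, since filtering first would hide the enzymes that reveal co-sorting while retaining receptors from the same cells. Receptors that covary with a digestive block will be flagged.
4. We will set the search depth from known markers restricted to these neurons, however low they rank. Weak enrichment of a broadly expressed receptor will not count as absence, and stress-like candidates will be examined before exclusion.
5. We will test candidates throughout that range by in situ hybridization in intact larvae, since qPCR of sorted material cannot identify the source cell. Because many will be inconclusive, we will screen several times the six we need.

The six targets will come from receptors localized to the neurons.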